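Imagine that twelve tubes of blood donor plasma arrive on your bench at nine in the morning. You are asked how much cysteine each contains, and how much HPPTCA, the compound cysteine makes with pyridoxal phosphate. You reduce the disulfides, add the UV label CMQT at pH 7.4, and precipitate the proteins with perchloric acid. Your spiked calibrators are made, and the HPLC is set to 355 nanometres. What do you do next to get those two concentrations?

Your two peaks come from reactions that run at very different speeds. Cysteine has an exposed thiol and takes up the label in minutes. HPPTCA has its sulfur tied into a ring. Only after the acid goes in does the spare CMQT gradually capture it, and we infer that acid opens the ring.

Now, you may know that HPPTCA is fragile, and reach for ice and a quick injection. You would see a fine cysteine peak and almost no HPPTCA.

So leave the acidified tubes on the bench for five hours, calibrators included. Don't cool them, neutralize them or clean out the reagent. Then spin and inject. Cysteine will scarcely have changed, but HPPTCA will have climbed to a plateau that lasts at least two days. Read its height against the calibrators, corrected for their native HPPTCA. Rush a sample and it reads low. Rush the calibrators and later samples read high.

Those times rest on one laboratory's experience, so locate your own plateau by injecting one preparation every hour and again tomorrow.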